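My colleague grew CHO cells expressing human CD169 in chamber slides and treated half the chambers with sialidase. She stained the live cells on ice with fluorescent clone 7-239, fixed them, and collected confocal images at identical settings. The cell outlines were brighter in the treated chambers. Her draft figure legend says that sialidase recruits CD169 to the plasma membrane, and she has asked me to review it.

The images do not yet establish recruitment. CD169 binds neighboring sialic acids on its own membrane, and this can hinder even a nanomolar antibody such as 7-239. Sialidase should therefore brighten the outline by exposing receptor that was already there. The bias arises during staining, so identical microscope settings cannot remove it.

She should add separate treated and buffer-only chambers stained with 7D2. Although both clones block ligand binding, 7D2 responds only slightly to unmasking and better reflects receptor amount. She should avoid co-staining, since the antibodies may interfere, titrate each under both conditions, and verify loss of MAL-II staining.

For each clone, she can then divide the median background-subtracted membrane intensity after sialidase by that after buffer. A repeatable rise with 7-239 while 7D2 stays nearly flat would support changing the legend to "increased accessibility." Large increases with both would call for surface biotinylation and immunoblotting. The clone difference rests on limited cytometry evidence in another line, so she needs to measure it in her slides.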